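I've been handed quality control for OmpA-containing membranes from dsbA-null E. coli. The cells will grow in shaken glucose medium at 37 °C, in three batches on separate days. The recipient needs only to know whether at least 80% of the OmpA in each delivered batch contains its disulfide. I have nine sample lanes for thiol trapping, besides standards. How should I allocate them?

This is a final-state measurement in a mutant, where a substitute process can disguise what is missing. Worms can likewise learn an odour with a participating neuron silenced, probably because others compensate. Aerated cells do oxidize OmpA without DsbA, which would lead me to underrate the enzyme if I were judging its contribution.

Here, though, nobody is inferring anything about the enzyme. A disulfide counts toward the specification whatever made it, so the ordinary flasks can stay.

I'll trap three separate aliquots from each finished batch and give each its own lane. Using reduced and oxidized standards to identify the bands, I'll report each batch's mean and spread against the 80% threshold.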